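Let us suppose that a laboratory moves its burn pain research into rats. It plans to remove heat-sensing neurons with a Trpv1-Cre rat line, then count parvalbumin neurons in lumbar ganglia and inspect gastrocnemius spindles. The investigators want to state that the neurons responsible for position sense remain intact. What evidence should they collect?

A lumbar count pools neurons serving different muscles, so a small group can vanish without visibly changing the total. In mice, Trpv1-Cre reaches just such a group: some proprioceptors that supply back muscles and contact the median motor column. A calf muscle cannot report on them. Whether rats share this pattern is unproven, so begin by crossing the rat driver to a reporter. If proprioceptors light up, first compare back muscle endings, median column boutons and thoracic counts with littermates, never trusting totals alone. Until then, claim sparing only for the limb muscle examined.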